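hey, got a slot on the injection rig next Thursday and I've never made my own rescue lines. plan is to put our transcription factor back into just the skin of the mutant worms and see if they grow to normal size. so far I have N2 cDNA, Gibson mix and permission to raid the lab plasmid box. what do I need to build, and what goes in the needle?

Build a skin (hypodermal) construct by Gibson, joining the elt-3 promoter, your cDNA fused to GFP, and the unc-54 3′ UTR. The collagen promoters dpy-7 and rol-6 can be active in skin yet fail to restore size, at least with Smads. This varies between labs, so compare a dpy-7 version if you can. Make a native promoter version as a positive control, and sequence everything by Tuesday.

For each mix, use:

1. Your construct at 10 ng/µl, or 1 to 2 if it proves toxic.
2. myo-2p::mCherry at 2.5 ng/µl as the marker, since rollers distort length.
3. pBluescript to bring the total to 100 ng/µl.

Spin for ten minutes to prevent clogs, and practise on spare N2. Pick mutant L4s on Wednesday and inject about 20 per mix, or inject N2 and cross if they're fragile. Single red F1s, keep three transmitting lines, and compare carriers with age-matched nonfluorescent siblings. If only the native version rescues, try vha-7, which persists in adults. Before ruling out skin, check whether your construct adds rescue alongside a pharyngeal version.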